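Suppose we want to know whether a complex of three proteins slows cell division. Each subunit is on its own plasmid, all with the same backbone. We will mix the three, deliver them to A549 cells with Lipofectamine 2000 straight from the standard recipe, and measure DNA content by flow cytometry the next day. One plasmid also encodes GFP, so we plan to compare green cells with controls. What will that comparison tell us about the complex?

It will tell us about a mixture of cells. Premixing feels like a guarantee, but only about half of the expressing cells will detectably express all three plasmids. With four, it would be about a third. Green vouches for one subunit, and cells missing another could dilute the effect we are after.

You might want to add more DNA and lipid. Triple them, and the share does not improve. Stay at 2 µg of total DNA per million cells.

What we can do is look at each plasmid. Give each a distinguishable reporter, compatible with the DNA stain. Transfect each alone to unmix the spectra. Then set each color's gate on cells given the other two plasmids, and count the cells that pass all three gates.

Could green alone be good enough? It might give the same biological answer. A three-color pilot tells you what share of green cells show the full set, and if that share suits your purpose, one marker will do. Until we have that number, we take our DNA profiles from triple-positive cells.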